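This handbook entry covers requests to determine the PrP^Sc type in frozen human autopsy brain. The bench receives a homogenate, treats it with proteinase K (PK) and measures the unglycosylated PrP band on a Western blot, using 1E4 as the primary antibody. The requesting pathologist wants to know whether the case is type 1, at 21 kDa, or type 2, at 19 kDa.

Most people would start with one gentle digest to preserve signal, trusting any 19 kDa band because incomplete cutting ought to leave longer pieces. With 1E4, the error can run the other way. At 5–10 µg/ml PK, both type 1 and mostly PK-sensitive abnormal PrP can imitate type 2. Base the type on what remains above 25 µg/ml.

1. Prepare six equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK, and hold them at 37 °C for one hour. A single dose cannot reveal a changing band, however well the gel resolves it.
2. Process type 1, type 2 and non-CJD brain identically, because enzyme activity, buffer and tissue load can move the thresholds.
3. Probe twin membranes with 1E4 and 3F4. The misleading band has not been shown with 3F4 after stringent digestion, so it provides a cross-check.
4. Restrict typing to doses where the type 1 control is at 21 kDa, the type 2 control is at 19 kDa and the non-CJD lane is clear. Expect this at 50 µg/ml and higher. This step matters most, since conditions that mistype a control can mistype a patient.
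5. Trace the specimen through the series. A lasting 19 kDa band confirmed by 3F4 supports type 2, while replacement by 21 kDa supports type 1. Suspect mixed types only when both last, because type 1 alone can show each in turn.
6. Withhold a type if the signal fades near 25 µg/ml and 3F4 detects nothing, since the PrP^Sc may be PK-sensitive. Investigate by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, with non-CJD tissue for comparison. A five-rung 1E4 ladder points instead toward variably protease-sensitive prionopathy.
7. When only a mild 1E4 digest is available, report its band size, antibody and conditions as "type undetermined". Never issue a provisional type 2, because type 1 could account for it.

These precautions rest on a handful of brains, and the rate of mistyping is unknown. Inspect the low-dose lanes of your type 1 control to see whether the shift occurs in your hands.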